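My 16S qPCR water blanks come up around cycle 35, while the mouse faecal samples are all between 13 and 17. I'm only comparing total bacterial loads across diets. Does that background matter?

No, that background is negligible. Your weakest sample is 18 cycles ahead of the blanks, which is roughly a 260,000-fold difference at perfect efficiency. Late signal is normal with universal 16S primers, largely because reagents carry traces of bacterial DNA. Report the blank values and carry on without subtracting them.

A few other things matter more for the diet comparison:

- Run an extraction blank if you haven't, since water doesn't capture kit contamination.
- Test a tenfold dilution of a few samples from each diet, because inhibitors can vary with diet. Expect a shift of about 3.3 cycles, and use diluted template if it's clearly smaller.
- Check that the automatic baseline ends before your earliest curves start rising, as a Ct of 13 is early.
- Express results as 16S copies per gram of faeces, using weighed pellets, consistent extraction and a standard curve. Normalizing to DNA input can erase the difference you're looking for, and dry weight is better if the diets change stool water content.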